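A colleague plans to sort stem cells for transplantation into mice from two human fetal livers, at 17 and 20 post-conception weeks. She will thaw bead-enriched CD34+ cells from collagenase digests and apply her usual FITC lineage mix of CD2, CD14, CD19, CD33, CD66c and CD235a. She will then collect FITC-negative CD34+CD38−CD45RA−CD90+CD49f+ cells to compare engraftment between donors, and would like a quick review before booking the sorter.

Remove CD33 and CD66c from the FITC mix. Each marks a large share of fetal liver CD34+ cells at these ages, so the planned sort would send much of her material to waste, potentially including cells that engraft. She should record the two antibodies in separate colours and let her stem cell markers define the collection gate. Excluding with either would be justified only after finding negligible loss from that gate in both donors and checking recovery in a small trial depletion. She should book the sort with the shortened mix.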